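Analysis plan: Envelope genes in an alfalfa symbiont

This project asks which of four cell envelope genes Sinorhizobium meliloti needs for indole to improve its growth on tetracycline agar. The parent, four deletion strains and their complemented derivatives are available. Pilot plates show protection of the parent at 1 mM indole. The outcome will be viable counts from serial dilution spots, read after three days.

Genes will be classified from whole indole response curves, because a mutant unprotected at the parent's dose may respond to less or more. Tetracycline will be adjusted to inhibit strains similarly. Separately enclosed plates will contain 0, 0.1, 0.25, 0.5 or 1 mM indole, with or without drug. Protection will be the increase in log10(drug count/drug-free count) over its zero-indole value.

Nonresponders will also receive 0.05 mM, 2 mM where tolerated, and flanking tetracycline doses. Any reproducible protection will exclude strict requirement. Only flat curves corrected by complementation will be classified as showing requirement within the tested range.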